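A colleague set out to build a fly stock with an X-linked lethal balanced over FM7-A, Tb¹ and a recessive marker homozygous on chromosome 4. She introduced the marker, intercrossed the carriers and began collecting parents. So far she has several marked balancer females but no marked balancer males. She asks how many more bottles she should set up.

More bottles will not help. FM7-A is an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth chromosome. Two marked fourths displace that piece, killing balancer males, so Mendelian expectations do not apply. Females survive because their other X supplies a tip. Since the lethal kills the remaining sons, the intended stock would have no fathers. She should move the lethal over another balancer, such as fluorescent FM7c, and then make the marker homozygous, which also clears out the hidden piece.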